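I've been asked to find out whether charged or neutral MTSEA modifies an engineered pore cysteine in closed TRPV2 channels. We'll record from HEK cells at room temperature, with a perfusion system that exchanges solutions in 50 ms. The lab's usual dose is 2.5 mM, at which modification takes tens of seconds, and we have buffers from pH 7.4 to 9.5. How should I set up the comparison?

Most people would ask about solution exchange, but 50 ms is negligible against a reaction this slow.

I'm less comfortable judging the supply of something from a process that has been given plenty of it. Once another step sets the pace, most of the supply can vanish with little effect. Yeast have so much of the carrier Pex7 that a transport mutant still delivers protein to its peroxisomes, and looks defective only when the carrier is made scarce.

My surplus could be MTSEA. Going to pH 9.5 removes nine tenths of the charged form, but if the rate hardly followed, I might wrongly decide that this form was unnecessary. One TRPV1 site slows only about twofold with such a loss, probably because a slow movement has to expose the cysteine. Extra thiolate at high pH needn't help there either. For TRPV2, saturation is only a suspicion, which dilution at fixed pH will test.

So I'll use 2.5 and 0.1 mM at both pH 7.4 and 9.5, measuring inhibition after washout. From each solution's measured pH, I'll calculate the charged fraction as 1/(1 + 10^(pH − 8.5)). Then I'll plot the time constant against inverse concentration for each form, leaving the intercept free. A substantial intercept would mean that the rate has a ceiling. I'll favour whichever form puts all four conditions, in the right order, on one rising line.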